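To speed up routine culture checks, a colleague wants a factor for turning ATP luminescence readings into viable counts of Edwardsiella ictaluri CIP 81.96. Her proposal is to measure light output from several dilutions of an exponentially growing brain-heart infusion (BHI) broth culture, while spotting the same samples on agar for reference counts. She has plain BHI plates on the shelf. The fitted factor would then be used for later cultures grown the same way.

Most people would reach for those shelf plates, reasoning that agar should work if the matching broth does. For CIP 81.96 it does not, because the strain grows on plain BHI agar in patches with no separate colonies to count. Any number guessed from them would be built into every later luminescence result.

She should make BHI agar containing 100 U/mL bovine liver catalase, on which this strain is countable. The enzyme goes in fresh and filter-sterilized, once the autoclaved agar is at 45–50 °C. The plates should be poured immediately and held cold in darkness.

For each sample, she should read the luminescence and spot tenfold dilutions at the same time. After a night at 30 °C, and a second look at 48 hours, colony-forming units (CFU) per millilitre equal mean colonies per spot × dilution factor ÷ spot volume in millilitres.

Complete recovery of live cells on this medium is unproven, so the factor should be labelled as predicting CFU on catalase agar. She should plot those counts against blank-corrected light output and use the slope of the linear region.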